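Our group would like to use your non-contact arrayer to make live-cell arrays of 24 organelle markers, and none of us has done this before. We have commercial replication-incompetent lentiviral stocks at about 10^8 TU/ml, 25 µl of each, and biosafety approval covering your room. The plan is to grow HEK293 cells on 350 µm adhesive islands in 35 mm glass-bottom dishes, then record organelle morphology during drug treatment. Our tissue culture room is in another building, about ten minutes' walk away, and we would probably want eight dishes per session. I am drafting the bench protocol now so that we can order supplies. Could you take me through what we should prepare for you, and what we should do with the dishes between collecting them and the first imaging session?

Bring us the virus and a plate map, and plan to seed on printing day. I'd pilot two dishes with a few markers first, using these starting conditions.

1. Order patterned dishes with #1.5 glass and a cell-repellent background, plus spares, low-binding tubes, phenol-red-free imaging medium and a leakproof carrier. Before ordering, confirm with us the dish compatibility, coating, print buffer and minimum loading volume.
2. Send a map with at least three scattered islands per marker, plus unprinted controls and an orientation mark.
3. Bring stocks frozen on dry ice. At first thaw, make single-use aliquots, around 5 µl if loading allows, since refreezing costs titre. Your stocks contain about 100 TU per nanolitre, so loading losses will consume more than printing.
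4. Check that your approval also covers transport, your culture room and the microscope.
5. Have mycoplasma-free HEK293 cells at 70 to 80% confluence, with a colleague ready to harvest them.
6. Carry printed dishes level, on ice (never frozen) and sealed in secondary containment with absorbent material. Aim to seed within an hour, because printed virus loses activity.
7. Add about 200,000 well-dispersed cells in 2 ml per dish, gently and without swirling. Aim for 20 to 40 cells per island, leaving room to grow. Leave dishes still for 30 minutes at room temperature, then move them smoothly to the incubator in the same medium. Don't rinse before seeding or to remove unattached cells. Dried virus largely stays put, whereas rinsing may sweep virus or cells onto neighbouring islands.
8. Change medium and check expression at 48 hours, once the islands are established, treating waste as lentiviral.
9. Image at 48 to 72 hours, after 30 minutes of equilibration at 37°C with 5% CO2. Record a baseline, include a vehicle dish and choose moderately expressing cells, since overexpression distorts organelles.

If transduction is weak, ask us for more drops per island, then try 4 µg/ml polybrene. If islands overgrow, seed fewer cells. Check unprinted islands for fluorescence in the pilot, as this reveals virus spreading between spots. The effect of rinsing may vary with surface and buffer, so rinse one pilot dish for comparison.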